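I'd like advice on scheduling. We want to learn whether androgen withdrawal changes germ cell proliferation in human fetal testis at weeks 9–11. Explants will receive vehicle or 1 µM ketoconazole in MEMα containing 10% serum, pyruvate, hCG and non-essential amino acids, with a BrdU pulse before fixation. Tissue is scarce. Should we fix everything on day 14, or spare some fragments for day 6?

Both dates assume that withdrawal takes place, yet you would be urging on hormone production throughout your attempt to restrain it. An enzyme that is only partly inhibited may pass enough material if more is pushed towards it. With hCG doing the pushing, your ketoconazole fragments might never run short of testosterone. Matching BrdU counts on either day would then persuade you that germ cells ignore a loss they never experienced.

The explanation is unproven and experience across labs is mixed, but hCG can conceal this suppression, so drop it from the shared medium. Reserve 1 IU/mL for a few separate fragments that test the tissue's response to stimulation. Basal secretion is sufficient for the main comparison.

I would then fix everything on day 14, since that is the span over which suppression without hCG is established. Save the medium at each 48-hour change, combine it by fragment, and assay testosterone by LC-MS/MS. Score the slides only after confirming that treated fragments secreted less than vehicle fragments from the same fetus.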